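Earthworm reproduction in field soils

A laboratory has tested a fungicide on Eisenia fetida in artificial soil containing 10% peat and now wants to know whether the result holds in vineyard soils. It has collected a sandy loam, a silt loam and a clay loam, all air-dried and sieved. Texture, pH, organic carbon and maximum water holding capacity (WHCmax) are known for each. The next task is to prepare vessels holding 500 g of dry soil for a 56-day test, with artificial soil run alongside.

Wet all four soils to the same matric potential, or suction, expressed as pF = log10(suction in hPa). The customary 40–60% of WHCmax suits artificial soil, but fine pores hold water tightly. Even at 60%, a fine soil can lie near −1,600 hPa (pF 3.2), dry enough to threaten cocoon production.

1. Pack three samples of each soil as in the vessels, and measure dry bulk density.

2. Saturate them. Using a suction table and pressure plate, measure equilibrium water content at several suctions from pF 0 to at least 2.5.

3. Fit volumetric content θ against suction h by least squares, using θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Here θr and θs are residual and saturated contents, and α and n set the shape. Aggregated soils may need a weighted sum of two curves.

4. Adopt as the target the artificial soil's pF at 55% of WHCmax, usually about 1.6 (−40 hPa).

5. Read each soil's θ there and calculate gravimetric content, w = θ × water density/dry bulk density. Each vessel needs 500 g × (w − existing gravimetric content) of water, including dosing solution. Natural soils may require roughly 65–80% of WHCmax, which should be accepted and documented.

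6. Mix the fungicide into dry or slightly moist soil, then add the remaining water vessel by vessel, since stirring wet soil compacts it.

7. After two days, check water content, and ideally suction, in worm-free vessels. Maintain water content within 10% of its target.

This target rests on few soils and is not a proven optimum, so confirm that controls reproduce similarly across soils. Toxicity may still differ severalfold, probably through organic carbon and pH.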